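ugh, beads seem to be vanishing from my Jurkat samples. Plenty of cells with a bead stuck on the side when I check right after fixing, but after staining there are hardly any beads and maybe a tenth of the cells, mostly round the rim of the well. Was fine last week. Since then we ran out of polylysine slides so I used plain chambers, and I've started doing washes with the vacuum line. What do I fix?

Fix both the coating and the washes. Jurkats barely stick to plain glass, so the vacuum is almost certainly pulling off cells and their beads, leaving survivors at the sheltered rim. Your check after fixing shows that conjugation is working.

1. Coat the chambers yourself with 0.01% poly-L-lysine for 30 minutes, rinse three times with water and let them dry. Poly-D-lysine works too if you can borrow some.
2. Let the conjugates settle for about 10 minutes in serum-free medium, since serum protein competes for the coating. Count this toward your stimulation time.
3. Fix without removing the medium, by gently adding an equal volume of 8% formaldehyde for 15 minutes.
4. Go back to washing by hand. Pipette slowly at the same corner each time and leave 50 to 100 µl in an eight-well chamber, because a meniscus passing over the cells strips them off. Add an extra wash to make up for the carryover.

To confirm, look at the same central field after fixing and after the first wash. Cells that drift when you nudge the chamber never attached, which points to the coating, whereas a bare patch near the pipette position means the washing is still too rough.

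If you can't get polylysine in time, fix and stain in tubes, spinning at about 400 g for 5 minutes with 1% BSA in the washes. Resuspend gently and let the cells settle in the chambers for imaging.

I wouldn't quantify this batch, since bead-bound cells seem to have been lost preferentially and the remainder will be biased.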